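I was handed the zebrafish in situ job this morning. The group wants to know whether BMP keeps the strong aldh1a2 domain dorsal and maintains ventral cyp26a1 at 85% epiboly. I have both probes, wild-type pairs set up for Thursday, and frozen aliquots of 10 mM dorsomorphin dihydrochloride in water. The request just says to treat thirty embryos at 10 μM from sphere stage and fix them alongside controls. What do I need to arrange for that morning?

I should dechorionate everything, controls included, before the drug goes in. Dosing intact eggs would be easier, but their dorsalization is reportedly much weaker, and I could mistake normal staining for independence from BMP.

Around 3 hours, I'll swirl them in 0.5 mg/mL pronase until the first chorions give way, wash three times, and keep them submerged over agarose for dosing at sphere. I expect moderate dorsalization, with aldh1a2 spreading ventrally and the ventral cyp26a1 domain lost. Since the warning rests on one unquantified observation, I'll also give some intact siblings drug or water for comparison.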